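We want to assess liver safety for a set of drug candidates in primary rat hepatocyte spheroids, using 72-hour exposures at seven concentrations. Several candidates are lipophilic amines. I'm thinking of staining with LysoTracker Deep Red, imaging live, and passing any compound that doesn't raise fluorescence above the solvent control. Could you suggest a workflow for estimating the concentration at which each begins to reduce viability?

Don't pass a compound just because staining fails to rise. In LNCaP and VCaP prostate spheroids, after 2 and 4 days of drug respectively, total Deep Red signal falls with dose, usually in step with ATP. If hepatocytes behave similarly, your rule would clear toxic compounds. Whether they do has yet to be shown, and the same goes for drugs that act on lysosomes. Lipophilic amines often accumulate there and can alter staining independently of viability.

1. Run a pilot dose-response plate for the full 72 hours, including solvent controls and the amines.
2. Stain with 20 nM dye for about 8 hours, then image with constant settings.
3. Record each spheroid's total fluorescence, mean fluorescence and area as separate values.
4. Assay ATP in the imaged wells.
5. Normalize total fluorescence and ATP to solvent, and plot their ratio against concentration for each compound.

Where both fall together, use loss of total fluorescence as your live viability estimate. Where the ratio changes with concentration, examine lysosomal effects or senescence, and base the safety call on ATP or another independent viability assay.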